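Anyone mapping accessible DNA by enzymatic tagging might expect the customary 37 °C to serve for all nuclei. Formaldehyde-fixed nuclei, however, give stronger promoter signal at 55 °C, a temperature that weakens it in unfixed ones, possibly because they lack protective crosslinks.

Matching culture densities seems equally sensible when grading Brachyspira bacteria for destruction of red cells. Yet some apparently feeble isolates catch up in denser cultures, and nobody knows why. Both defaults understate what certain samples can deliver.

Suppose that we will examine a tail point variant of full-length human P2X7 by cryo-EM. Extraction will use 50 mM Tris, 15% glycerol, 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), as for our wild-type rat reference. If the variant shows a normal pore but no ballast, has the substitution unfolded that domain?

Sample and reference differ in origin but share a default, so poor performance may only measure distance from preferred conditions. The human protein resembles the fixed nuclei or the late-rising isolate, with sterol supply replacing temperature or density. A harmless substitution could be blamed for the loss.

Even wild-type human P2X7 needs more CHS than rodent receptors, and otherwise gives weak or missing cytoplasmic density beneath a normal-looking remainder. Extract both the variant and a human wild-type control in 40 mM DDM with about 17 mM CHS. Check both for intact protein, then compare their proportions of complete particles by 3D classification. Implicate the substitution only if the variant still falls short.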